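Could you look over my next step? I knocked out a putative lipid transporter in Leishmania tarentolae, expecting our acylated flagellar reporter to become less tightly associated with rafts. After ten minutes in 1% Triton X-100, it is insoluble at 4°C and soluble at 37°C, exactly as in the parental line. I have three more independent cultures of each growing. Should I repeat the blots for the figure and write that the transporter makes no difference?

Hold off on that sentence, because your knockout could be substantially impaired and still give those blots. Even a feeble association can survive at 4°C, and a healthy one fails at 37°C. More repeats at those settings won't separate them.

Use some parental cells to find where the reporter barely starts dissolving. Try 20°C and a few degrees on either side, as there isn't enough evidence to trust one value across systems. Then commit to that temperature and your ten minutes.

Split each of your six cultures among that setting and the two old ones. Equilibrate the buffer beforehand and use a regulated block, since a drifting bench temperature could create or erase the effect. Load equal proportions of pellet and supernatant, subtract background, and run Welch's t-test on the middle-temperature pellet/soluble ratios. Include cytosolic GFP cells, whose signal should always be soluble, and check reporter localization under the microscope.

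If only the knockout lets go, say its detergent resistance is weakened. Altered lipids, anchoring partners and reduced acylation would all remain possible explanations.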